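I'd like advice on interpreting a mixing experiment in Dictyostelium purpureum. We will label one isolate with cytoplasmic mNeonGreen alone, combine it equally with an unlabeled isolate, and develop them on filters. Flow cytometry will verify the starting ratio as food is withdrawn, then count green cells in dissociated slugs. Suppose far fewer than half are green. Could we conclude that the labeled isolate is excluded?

Unequal input is the obvious objection, and your starting count answers it. However, you are treating a marker as a permanent identity while its bearers change state. Differentiation can shorten a protein's life, and any cell that loses its marker gets counted as something else.

In your assay, every labeled cell that dims during development is credited to the other isolate. That error points toward exclusion, so even perfectly fair mixing could look like kin discrimination.

There is a specific reason for suspicion. In D. discoideum, mNeonGreen with nothing attached to its C-terminus can be bright in growing cells and undetectable in most slug cells, probably because development brings on its breakdown. Reports from other labs are mixed, and the effect is not established in purpureum.

So you could not yet draw that conclusion. First develop the labeled isolate by itself, alongside a version expressing Achilles from the same vector and promoter. Achilles stays bright in discoideum slugs and suits a 488 nm laser with a GFP filter. Measure both during growth and from slugs, using fixed gates. With no competitor present, the positive fraction should hold steady. Use Achilles for the mixtures, provided it passes that test.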